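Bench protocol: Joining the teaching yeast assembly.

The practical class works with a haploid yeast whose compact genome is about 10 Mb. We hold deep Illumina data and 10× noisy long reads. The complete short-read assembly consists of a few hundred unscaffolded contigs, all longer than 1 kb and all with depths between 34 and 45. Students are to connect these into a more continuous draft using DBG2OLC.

Most people would simply supply every contig, and here that is correct. Contigs need culling when a repeat-rich genome yields deep collapsed repeats, shallow errors and tiny fragments, which mislead the search for long-read overlaps. Ours are all long and occupy one narrow depth band, so nothing needs removing.

1. Load the whole contig file, because each entry is a useful anchor.

2. Select long reads of at least 1 kb, since shorter ones seldom bridge contigs.

3. Begin with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1 LD 0`. These values are a starting point for shallow coverage, and the last builds the compressed reads afresh.

4. Adjust one parameter at a time, watching total length as well as N50, so that lost sequence is noticed.

5. Generate the consensus with the same file and polish with Illumina reads, because the raw backbone retains long-read errors.

6. Run BUSCO and check remapped pairing and depth, as incorrect joins can also raise N50.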